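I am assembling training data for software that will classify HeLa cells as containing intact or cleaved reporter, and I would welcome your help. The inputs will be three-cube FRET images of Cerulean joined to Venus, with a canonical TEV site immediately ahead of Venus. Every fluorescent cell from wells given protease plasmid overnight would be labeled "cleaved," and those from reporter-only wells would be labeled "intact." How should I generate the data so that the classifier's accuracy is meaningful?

Change the reporter before collecting images, because your labels depend on nearly complete cutting. In HeLa cells, your present design retains more than half its FRET after overnight co-expression, even at a high protease dose, and cells vary widely. Acceptor is also lost relative to donor. The software would learn to call largely uncut cells "cleaved," and its accuracy would be scored against the same mistaken labels.

Insert FLAG directly after the P1′ glycine. This gives nearly complete cleavage with much less protease plasmid and preserves the released Venus. Don't substitute methionine for the glycine, as that nearly abolishes cutting.

For each well of a 12-well plate, transfect about 500,000 cells with 100 ng of reporter, with or without 100 ng of protease plasmid. Use human codon-optimized, C-terminally truncated TEV carrying S219V, T17S, N68D and I77V. Incubate overnight, replate on collagen-coated glass and image two hours later. Expect the protease group to cluster near zero FRET.

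Collect both classes with the glycine–FLAG reporter, train on those images, and score accuracy on a separate transfection.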